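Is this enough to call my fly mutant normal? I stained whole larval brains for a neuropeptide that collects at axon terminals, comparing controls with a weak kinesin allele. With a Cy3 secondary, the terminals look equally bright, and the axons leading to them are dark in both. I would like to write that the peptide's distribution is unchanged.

Writing "unchanged" would mistake undetected axonal peptide for unaffected axonal peptide. Terminals can fill despite poor transport, and your stain misses the traveling pool even in controls.

Restain using a biotinylated secondary, followed by avidin-biotin-peroxidase complex and finally fluorescent tyramide, which deposits many dye molecules per antibody. Tune antibody dilution and development on controls until axons are clearly visible, stopping before the signal levels off. Process mutants identically, alongside peptide-deficient and no-primary brains to check background. Describe axons as brighter or dimmer, since amplification is nonlinear, and keep Cy3 for the terminals.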